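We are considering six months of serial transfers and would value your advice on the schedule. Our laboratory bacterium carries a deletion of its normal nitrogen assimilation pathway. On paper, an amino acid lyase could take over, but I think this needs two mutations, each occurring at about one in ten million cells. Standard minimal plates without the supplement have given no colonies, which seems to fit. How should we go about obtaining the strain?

The customary reasoning multiplies the two frequencies, gets 10⁻¹⁴ and abandons plates, but it assumes that both mutations are needed whatever the medium. A reversed lyase is likely to be inefficient at standard ammonium levels. With several times more substrate, one mutation may be enough for a colony, and the second may only improve growth. The parent might also divide a little and accumulate mutations, although that explanation remains an inference.

Postpone the transfers and do the following.

1. Find the highest ammonium concentration your wild type tolerates, then pour selective plates spanning your standard level to that ceiling. Include a fivefold increase if possible. This is the decisive step.
2. Apply around 10⁷ washed cells to each and allow eight days or more.
3. Sequence early and late colonies, checking read depth for amplifications.
4. Rebuild the mutations separately and together, and measure growth across the concentration range beside the wild type.

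More ammonium is unlikely to help if another step limits growth. Reconsider serial evolution once the whole tolerated range has failed.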